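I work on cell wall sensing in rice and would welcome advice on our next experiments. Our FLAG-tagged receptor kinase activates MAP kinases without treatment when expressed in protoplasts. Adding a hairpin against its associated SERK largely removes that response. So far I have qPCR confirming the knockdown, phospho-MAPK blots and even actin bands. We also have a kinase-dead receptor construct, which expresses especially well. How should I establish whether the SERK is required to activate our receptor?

A co-receptor can help a receptor accumulate as well as help it signal, so knockdown data can mix two effects. Actin does not report on receptor supply, and your abundant kinase-dead protein is no reassurance because its partner is still there. With SOBIR1, kinase inactivation raises the protein level while BAK1/SERK3 silencing lowers it. That precedent is limited to overexpression in Nicotiana benthamiana, so start by finding out what happens in rice.

1. Collect hairpin and control cells before viability declines. Perform FLAG pull-downs from equal total protein and quantify the receptor. Steady or increased levels rule out a shortage. A decrease means that your MAPK result cannot settle the question.

2. Put most of your effort into cells without the hairpin. Give them the receptor plus a neutral construct, wild-type SERK or a variant that competes with native SERK. Use untagged proteins modelled on Arabidopsis BAK1 D416N, which is catalytically dead, and C408Y, which is mostly active but impaired in immune signalling. Verify that your equivalents act as dominant negatives on a known SERK-dependent response.

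3. Confirm that these treatments contain similar amounts of receptor. Otherwise, alter the receptor plasmid dose while holding total DNA constant.

4. Run the pull-downs on a gel and apply Pro-Q Diamond before Sypro Ruby. For the receptor band, calculate 100 × (sample Pro-Q/Sypro) ÷ (neutral control Pro-Q/Sypro). Your kinase-dead receptor indicates the background.

5. Blot the same extracts for active MAP kinases. A signalling role is supported if the variants lower both MAPK activation and phosphorylation per receptor compared with wild-type SERK.

6. If you have a ligand for this pathway, repeat the competition with ligand stimulation to see whether the dependence goes beyond autoactivity.

Report a positive result as a need for functional SERK, since it does not demonstrate direct transphosphorylation. Check whether the hairpin affects related SERKs, and examine receptor mRNA and an unrelated membrane protein before attributing any loss to instability.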